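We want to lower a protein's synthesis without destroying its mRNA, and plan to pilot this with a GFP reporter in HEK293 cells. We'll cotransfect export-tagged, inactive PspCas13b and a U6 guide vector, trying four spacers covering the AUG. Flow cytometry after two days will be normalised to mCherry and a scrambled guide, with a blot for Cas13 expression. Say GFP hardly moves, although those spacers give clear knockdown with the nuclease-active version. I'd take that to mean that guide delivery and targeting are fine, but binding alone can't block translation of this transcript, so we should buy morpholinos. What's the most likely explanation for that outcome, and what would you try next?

What does knockdown by the active enzyme prove? It suggests that the spacers can find the transcript and that some loaded Cas13 forms. Does the inactive protein face the same task? No. One brief encounter lets a nuclease destroy a message. A blocker must sit on most messages, in the cytoplasm, for most of their lives. That takes far more loaded complex.

Could the protein be missing? The blot covers that, but it says nothing about guide loading. Could old GFP hide the effect? That is unlikely with cotransfection, since there is no earlier pool.

Is mCherry a safe normaliser? Common EGFP and mCherry sequences begin with the same seven codons, often after the same Kozak sequence. A spacer covering the AUG could repress both and flatten the ratio. Clear knockdown measured by that same ratio argues against this, but the overlap is cheap to exclude.

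Where are the guides, then? U6 transcripts are made in the nucleus and tend to stay there unless they carry an export signal. The export tag keeps Cas13 mostly in the cytoplasm. The two parts may therefore meet only rarely. A small loaded pool could give clear cleavage while leaving most start codons uncovered.

I think the likeliest explanation is too little guide-loaded Cas13 in the cytoplasm. My confidence is moderate, since ribosomes might also displace a bound complex. But this result would not show that binding cannot work.

I would postpone the morpholinos and deliver the same guides as synthetic, end-protected RNAs, including the direct repeat, into cells expressing the inactive protein. I would transfect the reporter at that point too. As precautions, I would use a normaliser with an unrelated leader and start sequence, and include guides without Cas13 to catch plain antisense effects. If GFP falls in a Cas13-dependent way while its mRNA holds steady, guide supply was probably the limit. If it still does not move, morpholinos become reasonable.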